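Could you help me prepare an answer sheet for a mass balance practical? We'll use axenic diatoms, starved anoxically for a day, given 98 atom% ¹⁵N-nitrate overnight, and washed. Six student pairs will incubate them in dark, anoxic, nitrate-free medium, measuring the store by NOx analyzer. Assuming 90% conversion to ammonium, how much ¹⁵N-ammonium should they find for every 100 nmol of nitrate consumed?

Your students will measure a loss chemically and a gain isotopically. Converting between the two requires the enrichment of the material actually consumed, and that falls below the value on the bottle whenever tracer joins an existing supply.

Your cells may still hold nitrate from their growth medium after a day's starvation, out of reach of the wash. The analyzer includes it, but the ammonium made from it is unlabeled. The tempting answer of about 88 nmol is therefore a ceiling, and students who find much less will think that they have lost sample or discovered a sink.

A store prepared this way can be just half labeled, which would give 45 nmol. Your strain may differ, so make the labeled fraction part of the exercise. Freeze at least three portions of washed cells at the start, extract by repeated thawing and refreezing, and measure both total and ¹⁵N-nitrate, allowing for carried-over water. On the sheet, write "90 nmol times the measured ¹⁵N fraction", and have students divide their labeled ammonium by that fraction before commenting on any missing nitrogen.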